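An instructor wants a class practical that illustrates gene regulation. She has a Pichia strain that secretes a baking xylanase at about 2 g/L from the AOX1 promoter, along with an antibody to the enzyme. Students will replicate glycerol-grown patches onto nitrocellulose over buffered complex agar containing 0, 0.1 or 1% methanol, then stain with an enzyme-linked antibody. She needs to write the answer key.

1. How does the color arise? Secreted xylanase collects on the membrane for hours, and the antibody's enzyme deposits dye until the signal saturates.

2. What should the key predict? All three membranes may be equally dark, probably because partial derepression after glycerol supplies enough protein for saturation. Support for this is limited, so she should rehearse with the methanol-free plate incubated separately.

3. What should she change? She should provide an empty-vector strain as the negative control and demonstrate induction with a weak secretor, including several doses around 0.05–0.2% methanol.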